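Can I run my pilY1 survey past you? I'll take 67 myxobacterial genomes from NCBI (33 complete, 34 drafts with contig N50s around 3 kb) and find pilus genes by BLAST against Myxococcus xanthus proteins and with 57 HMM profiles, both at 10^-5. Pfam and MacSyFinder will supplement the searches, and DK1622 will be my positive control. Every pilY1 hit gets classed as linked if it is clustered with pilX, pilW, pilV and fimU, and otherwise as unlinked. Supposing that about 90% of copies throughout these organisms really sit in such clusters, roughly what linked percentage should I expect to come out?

Let's draw what has to fit on one contig before we can call a copy linked. The pilY1 gene alone is roughly 3 to 4.5 kb, and pilX, pilW, pilV and fimU add perhaps another 3 kb. We therefore need around 6 to 8 kb of unbroken sequence, or a little less if partial genes count.

Now we put the drafts beside that. An N50 of 3 kb means that half the assembled sequence lies in contigs of about 3 kb or shorter, and usually only a small share lies in contigs long enough for our cluster. Even those must span the right position. For breaks to be harmless, nearly all clusters would have to survive, whereas we might roughly expect a tenth or fewer to do so. Our rule calls all the broken ones unlinked. Extra HMMs and MacSyFinder cannot restore missing adjacency, and DK1622 will pass because its genome is complete.

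If we assume similar copy numbers per genome, the 33 complete genomes give about 90% linked and the 34 drafts give roughly 0 to 10%. Pooling them gives about 44 to 49%. We also have a counting risk, because pilY1 itself will often be split, and each piece can pass the search threshold. If each draft copy yields two hits, the pooled figure falls to around 30%.

So we should expect roughly 45% linked, and possibly nearer a third if fragments are counted separately, even though the truth is 90%. We should estimate linkage from the complete genomes and report the drafts separately. A draft copy should be called unlinked only when there is enough flanking sequence on both sides to show that the partner genes are absent, and copies cut short by contig ends should be classed as undetermined.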